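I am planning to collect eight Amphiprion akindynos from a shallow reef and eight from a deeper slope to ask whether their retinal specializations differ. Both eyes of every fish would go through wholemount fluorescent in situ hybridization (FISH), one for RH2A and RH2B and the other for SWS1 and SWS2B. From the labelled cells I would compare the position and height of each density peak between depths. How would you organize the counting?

The most important change is to keep one eye of each fish out of the hybridization. FISH maps of this anemonefish usually show lower densities than morphological maps and differ more between individuals, which could blur a depth effect or suggest a false one. The evidence is qualitative, so there is no established correction factor.

1. Fix both eyes and mark their orientation. Mount one unhybridized and count single cones and double cones on a regular grid.

2. Hybridize the other, sharing the probe sets among fish from each depth. Confirm that SWS1 marks all single cones and that RH2A and RH2B mark the two partners in almost all double cones. Your morphological maps then stand for those three opsins.

3. Map SWS2B from its signal, because shape cannot reveal which single cones express it. Expect a small temporal patch. Use several fish per depth, and plot cells individually if they are very scarce. A recurring patch makes the location more credible without validating its density.

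4. If you need SWS2B densities, count single cones in brightfield and by SWS1 fluorescence in the same fields, covering both strong and weak labelling. Compare these with corresponding fields in the untreated eye, adjusting for shrinkage.

5. If brightfield counts are low, cell loss is likely, so trust the untreated eye. If only fluorescence counts are low, suspect detection, and improve the labelling or count whole cone types in brightfield. If everything matches, that probe's densities can be used as they are.

6. Should a gap persist, try multiplying local morphological single cone density by the SWS2B-positive fraction of single cones in a matching, well-labelled field. Present this as an estimate, since its accuracy is unknown.

Base the depth comparison of SWS1, RH2A and RH2B peaks on the unhybridized eyes, and compare the position of the SWS2B patch using FISH.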